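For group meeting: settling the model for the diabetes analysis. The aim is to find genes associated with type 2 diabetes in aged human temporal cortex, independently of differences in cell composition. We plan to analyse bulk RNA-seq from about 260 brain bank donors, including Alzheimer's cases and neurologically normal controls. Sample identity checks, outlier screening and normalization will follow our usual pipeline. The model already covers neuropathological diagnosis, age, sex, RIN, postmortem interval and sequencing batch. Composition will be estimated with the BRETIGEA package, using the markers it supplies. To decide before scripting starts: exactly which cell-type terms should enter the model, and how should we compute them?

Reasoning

What does BRETIGEA offer? It supplies markers for astrocytes, endothelial cells, microglia, neurons, oligodendrocytes and oligodendrocyte precursors. The usual approach summarises each set by its first singular vector. These are relative scores, so they do not sum to one. No reference type needs dropping. With 260 donors, six terms are also affordable.

But will each score measure its named cell? That requires the markers to vary together mainly because that cell's abundance varies. I expect this to hold reasonably well for the five major types. I am less sure about precursors. They are a small population in aged cortex, and many of their markers are also expressed by other glia or neurons. A gene can distinguish isolated precursors while most of its bulk signal comes from more plentiful cells. The package will return a score regardless.

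Would including it do harm? It might just be redundant. It might also absorb an unrelated expression programme, including some diabetes signal. Either way, I could not confidently call it adjustment for precursor abundance.

What about Alzheimer's disease? Glial scores will partly reflect activation, but diagnosis is already modelled, and neuronal loss makes adjustment necessary. Should endothelium go because diabetes affects vessels? No. The stated aim is association independent of composition, so it belongs.

I would enter five continuous terms: astrocytes, endothelial cells, microglia, neurons and oligodendrocytes. Compute them with brainCells on normalized, log-scale expression from all donors together. Use the top 50 supplied markers per type, the SVD method and scaling. Add those scores to the existing covariates, and leave precursors out of the primary model. I am confident about the five and moderately sure about the omission. One prespecified sensitivity run adding the precursor score will show whether that choice affects the diabetes results.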